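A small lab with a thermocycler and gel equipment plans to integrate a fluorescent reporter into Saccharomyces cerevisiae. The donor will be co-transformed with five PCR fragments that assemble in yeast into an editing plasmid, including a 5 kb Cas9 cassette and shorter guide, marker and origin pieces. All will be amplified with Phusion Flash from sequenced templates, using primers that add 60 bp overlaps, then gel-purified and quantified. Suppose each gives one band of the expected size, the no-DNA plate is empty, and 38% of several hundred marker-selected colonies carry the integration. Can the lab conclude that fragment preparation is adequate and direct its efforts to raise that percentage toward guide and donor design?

Let's start with what a colony proves. It has the marker and some way to maintain it, but selection does not require Cas9 or the guide. Our 62% without the reporter could therefore be cells that had a working editor and failed to integrate, or cells that never had one. Guide and donor redesign mainly helps the first group.

Could polymerase errors fill the second group? Taking a rough error rate of one per million bases per doubling, 5 kb and twenty doublings give us mutations in about a tenth of Cas9 copies. Only some would be inactivating, so this cannot explain most negatives. Sequenced templates exclude a pre-existing defect, and gel purification should remove most intact template plasmid. The empty plate shows that selection works, but says nothing about what the added DNA becomes.

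That leaves incomplete assembly. Sixty-base overlaps normally recombine well, but the 5 kb piece supplies fewer molecules per nanogram and is the largest target for damage during gel excision. Neither a clean band nor a concentration tells us how much of it remains usable. Meanwhile, marker and origin pieces can sometimes close into a smaller plasmid through end joining or shared sequence, and the marker can integrate into the genome. Such events are uncommon in yeast, but selection recovers them, and their share grows when one required fragment is limiting. We could then spend weeks changing guides while many colonies still lack Cas9. We cannot say that this dominates, but none of our observations excludes it.

We can separate the cases with the equipment at hand, by running colony PCR across the Cas9 and guide junctions in about twenty reporter-negative colonies, with a few positives as controls. Mostly complete plasmids would point us toward guide and donor design, whereas frequent missing pieces would point to fragment quality, molar ratios or assembly. Until that result is in, the risk of optimizing the wrong step is too substantial to call fragment preparation adequate.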